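A parasitologist might assume that worms living beneath a red deer's skin come away with the hide. Nodules of one species do, but those of another mostly stay on the carcass, so a survey of hides can miss it entirely. Whenever preparation sorts material by location, it changes the population being examined.

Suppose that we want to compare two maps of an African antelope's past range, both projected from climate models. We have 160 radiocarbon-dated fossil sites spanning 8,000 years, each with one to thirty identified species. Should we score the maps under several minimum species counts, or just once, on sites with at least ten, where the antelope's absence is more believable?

A species minimum, like the skinner's knife, can divide a sample by place. Rich sites are the hide that gets inspected, and poor sites are the forgotten carcass. Evidence so far limited to one antelope puts poor sites disproportionately where models predict unsuitable habitat. Dropping them removes correctly predicted absences along with missed presences, so an unchanged map finds a larger share of presences but a smaller share of absences. Its overall ability to distinguish them can look worse.

Take the first route, and use filtering to test the comparison without expecting sharper discrimination. Fix each map's suitability threshold from modern data and score all sites. Then raise the minimum one species at a time towards ten, stopping if presences or absences become scarce. Report both counts at each step, and see whether the same map stays ahead.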